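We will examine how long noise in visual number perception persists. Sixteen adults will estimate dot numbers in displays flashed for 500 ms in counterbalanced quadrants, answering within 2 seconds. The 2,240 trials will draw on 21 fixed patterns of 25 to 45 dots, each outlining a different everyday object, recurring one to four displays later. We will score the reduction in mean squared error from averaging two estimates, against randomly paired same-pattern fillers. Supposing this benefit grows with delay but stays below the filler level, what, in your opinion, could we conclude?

You could conclude that estimates of the same pattern are more alike when made close together, but not that perceptual noise persists over that interval. Memory for the previous answer predicts the same result.

Averaging two estimates helps to the extent that their errors are independent. Slowly changing perceptual noise would give a small benefit at short delays, rising towards the filler level. Now consider an observer who sometimes recognises a display and reuses the number just given. Averaging identical answers yields no benefit. As intervening displays weaken that memory, the benefit grows, and it stays below the filler level as long as some answers are still recalled.

For this to matter, observers must be able to recognise individual patterns. That would be unlikely with anonymous dot clouds flashed in different quadrants. Here, however, each pattern outlines a different everyday object, which can readily be identified in 500 ms wherever it appears. A repeat comes roughly 3 to 10 seconds later, when it is easy to remember that the umbrella was 32. Each pattern also appears about 107 times, giving ample opportunity to learn that an object's count does not change.

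The fillers do not remove this problem. They account for stable biases towards each pattern, but randomly paired trials are usually far apart, so they lack both shared noise and a freshly remembered answer. Counterbalancing quadrants does not help either, because object identity survives a change of position.

I would replace the outlines with random clouds, using a fresh arrangement of the same number for each repeat, and compare these with pairs of different numbers at matched delays to estimate general carryover between responses. An excess of exactly repeated answers in the present design would point to recall, but removing those trials would still leave approximate copying, so the stimuli should change before you collect data.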